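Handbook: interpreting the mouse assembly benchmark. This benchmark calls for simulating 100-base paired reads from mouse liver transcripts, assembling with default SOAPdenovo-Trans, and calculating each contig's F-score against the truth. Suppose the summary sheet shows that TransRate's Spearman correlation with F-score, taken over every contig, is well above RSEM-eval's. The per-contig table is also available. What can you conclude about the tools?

Most people would declare TransRate the winner from the summary. However, these assemblies contain bottom-scored contigs, some of them accurate, whose inclusion puts RSEM-eval behind. Such a group can cut one tool's correlation by about half and leave the other's almost unchanged.

1. Open the table and plot score against F-score for each tool, because the summary hides the bottom band.
2. Mark that band. Begin with minimum TransRate scores and nonpositive RSEM-eval scores, and adjust if the plots place it elsewhere. Note the rule and counts so that others can repeat it.
3. Drop rows marked by either tool and recalculate both correlations. This reveals, on identical contigs, whether the lead survives.
4. Set the new pair beside the original pair, each with a paired bootstrap interval for the gap. The new pair is insufficient alone, as its rows were chosen using the tested scores.
5. Accept TransRate's lead as robust only if its direction and size hold. If it shrinks, grows or reverses, give both results and conclude that the comparison depends on the bottom-scored contigs.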